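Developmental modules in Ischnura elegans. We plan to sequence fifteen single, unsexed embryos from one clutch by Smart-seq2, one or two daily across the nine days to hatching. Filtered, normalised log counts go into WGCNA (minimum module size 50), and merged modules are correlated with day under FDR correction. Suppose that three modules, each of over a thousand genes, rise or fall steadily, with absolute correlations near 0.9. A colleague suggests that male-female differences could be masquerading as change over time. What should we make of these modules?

I first ask what sex would have to do to produce this pattern. It would need to track collection day, with mostly one sex early and the other late. Since the embryos are picked without knowledge of sex, the chance correlation among fifteen has a standard deviation of roughly 0.27. Even a perfect early-late split, which is very unlikely, would give a pure sex difference a correlation with day of only about 0.87, and it would look like a step. These modules change steadily.

Then I compare the likely sizes of the effects. Over nine days, an embryo goes from a yolky egg to a larva with muscles, nerves and cuticle, which readily changes thousands of transcripts. Sex differences this early should be much smaller, mainly involving sex determination and any incompletely compensated X-linked genes. I would expect them to add scatter or form a separate module largely unrelated to day.

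I also wonder about having only fifteen samples for WGCNA. That makes exact module boundaries and hub rankings uncertain, but it would hardly create trends this strong across so many genes.

So I would read the three modules as real, broad developmental programmes of rising and falling relative expression in this clutch. Sex is not a credible explanation for them, and I see no need to sex the embryos before going ahead. I would move on to annotating the modules' functions, treating individual hub genes as provisional.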